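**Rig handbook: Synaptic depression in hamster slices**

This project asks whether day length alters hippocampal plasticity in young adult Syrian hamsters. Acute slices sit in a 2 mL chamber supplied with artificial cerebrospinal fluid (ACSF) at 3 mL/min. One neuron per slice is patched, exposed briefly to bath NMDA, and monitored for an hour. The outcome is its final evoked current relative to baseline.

At this volume and flow, clearing 95% of the bath takes about two minutes, so NMDA remains well after the valve closes. Such lingering exposure probably explains why simple washout leaves some neurons permanently depolarized.

1. Prepare carbogenated ACSF with 1.3 mM magnesium and 1 mM sodium ascorbate. Both are thought to support cell health.
2. Prime separate ACSF, NMDA and APV lines with equal delays. Antagonist that leaks in during induction can prevent depression.
3. After baseline, give 20 µM NMDA for 3 minutes to trigger plasticity.
4. **Change directly to 100 µM APV for 5 minutes.** This is the essential step, because it stops receptor activation while the agonist clears and still allows depression to develop.
5. Finish in ACSF. NMDA receptor responses will be masked until APV has left.
6. Run APV-only controls for each day length, since long recordings drift.
7. Tally cells that do not regain their resting potential, because dropping them silently could bias the comparison. These conditions are adapted from mice and need piloting in hamsters. If losses continue, measure when APV reaches the chamber.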